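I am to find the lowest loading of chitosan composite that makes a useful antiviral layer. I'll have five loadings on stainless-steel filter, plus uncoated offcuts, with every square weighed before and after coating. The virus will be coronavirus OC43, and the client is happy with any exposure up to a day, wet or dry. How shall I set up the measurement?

Uneven deposition is the obvious worry, but individual weights will give me each square's actual loading. What bothers me more is treating zero dose as zero activity when the support is still there. If a support works in the treatment's direction, the whole dose curve flattens. Fly geneticists have this trouble with their disabled silencing toxin, which can impair behaviour by itself, possibly through toxicity, and so understate the total deficit.

My offcuts could do likewise, and I'd prescribe too much coating or decide that none works. Indeed, bare stainless filter can cost OC43 four to five logs over 24 wet hours. A flat curve there wouldn't mean inactive coatings.

So I'll include three sterile plastic dishes per exposure, with the same inoculum, timing and recovery, and harvest offcuts immediately for a starting titre. That separates decay from the steel's effect. For the loading series, I'll put 75 µL on 2.5 cm squares and let it dry in the cabinet, about three hours. Steel should then be inactive, but the evidence covers one filter, so I'll confirm that offcuts match plastic before choosing a loading for those drying conditions.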